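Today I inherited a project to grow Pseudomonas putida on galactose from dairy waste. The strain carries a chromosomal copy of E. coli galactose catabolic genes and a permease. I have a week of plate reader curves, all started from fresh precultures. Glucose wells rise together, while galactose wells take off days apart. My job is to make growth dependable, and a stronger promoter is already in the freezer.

First I need to isolate cells from independent late wells, retest them, and sequence the cassette in those that start promptly. Recurring stops or frameshifts would flag a harmful gene, which a stronger promoter could make worse. I'd remove it from the unevolved strain and require both lag and rate to match those isolates. I'm thinking of araE, which hampers arabinose growth even in single copy in P. taiwanensis carrying a XylE-containing xylose module, where araCBAD alone works. Experience varies among labs, and my system differs, so I must test the permease before blaming it.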